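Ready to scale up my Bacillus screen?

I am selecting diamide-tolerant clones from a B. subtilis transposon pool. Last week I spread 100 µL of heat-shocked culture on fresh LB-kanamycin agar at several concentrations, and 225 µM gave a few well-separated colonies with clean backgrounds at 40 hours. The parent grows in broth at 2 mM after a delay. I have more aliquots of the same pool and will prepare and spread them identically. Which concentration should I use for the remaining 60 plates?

The obvious choice is to stay with 225 µM, and that is right.

Diamide screens run into trouble when the plate dose is taken from a liquid growth curve. A whole culture can recover from far more than a solitary cell on agar can withstand, probably because the population consumes the compound. Your number came from colonies on agar, with the same pool, heat shock, antibiotic and inoculum. It needs no conversion or further pilot, and the broth result is no reason to raise it.

Pour the 60 plates fresh, keep them away from light, and include kanamycin-only dilution plates to count how many cells you screen. Multiply last week's colonies per plate by 60 for a rough idea of the yield. Collect colonies at 16, 24 and 40 hours onto antibiotic agar lacking diamide, then stop, as later arrivals may be spontaneous mutants.

Save 2 mM for comparing each candidate with the parent in liquid. Most will drop out there, and those remaining should be mapped and rebuilt as clean deletions.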